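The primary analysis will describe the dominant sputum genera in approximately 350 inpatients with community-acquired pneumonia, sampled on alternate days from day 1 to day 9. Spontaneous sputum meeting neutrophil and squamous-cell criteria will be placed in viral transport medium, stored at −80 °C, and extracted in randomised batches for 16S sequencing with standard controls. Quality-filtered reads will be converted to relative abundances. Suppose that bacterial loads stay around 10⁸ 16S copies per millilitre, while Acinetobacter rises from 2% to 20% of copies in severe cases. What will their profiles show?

Acinetobacter makes me pause because it is both a respiratory pathogen and a familiar reagent contaminant. At 10⁸ copies per millilitre, though, the change is from 2 × 10⁶ to 2 × 10⁷ copies per millilitre. Even if an extraction recovers only a million total copies, a rough reagent background of hundreds to thousands would contribute under 1%. Contamination would need to supply about 200,000 copies to explain the late signal. With steady loads and randomised batches, it also has no reason to favour later samples from severe cases.

I then follow a bacterium out of the airway. It is coughed into a cup, cools in mucus, waits, and enters transport medium that usually contains protein and antibiotics. A susceptible cell may stop growing or die, but its DNA generally remains available for sequencing. Freezing may rupture it, which matters little if the whole aliquot is extracted. I don't need the cell alive at measurement, only its DNA in the original proportion.

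Could a resistant Acinetobacter keep dividing during the wait? Going from 2% to 20% needs between three and four doublings relative to its neighbours. That would take hours of warmth, selectively affecting the later specimens. With ordinary chilling and prompt freezing, I find that unlikely, and growth stops altogether at −80 °C.

I expect the severe cases' profiles to show a real, roughly tenfold rise in Acinetobacter, from about 2% to about a fifth of reads, making it one of the dominant genera. The others together will fall from 98% to 80%. Because total load is steady, this also represents an absolute increase in Acinetobacter 16S copies. Extraction and primer efficiency may shift the exact percentages, and the profiles alone won't distinguish colonisation during hospital treatment from secondary infection, but the planned analysis should capture the change.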